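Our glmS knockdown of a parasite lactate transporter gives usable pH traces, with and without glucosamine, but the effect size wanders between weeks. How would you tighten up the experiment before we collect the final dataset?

I'd standardise parasite stage and glucosamine exposure first, since variable knockdown is the likeliest source of drift. Assuming this is P. falciparum, synchronise to a window of about four hours, split one culture into treated and untreated arms, and assay at the same hours after invasion each week. Fix the dose and duration, typically 2.5 mM for about 48 hours, using frozen aliquots from one neutralised stock. Run the parental or inactive M9 ribozyme line alongside, and lower the dose if it is affected. Check smears, because glucosamine or lactate accumulation can delay development and leave you comparing different stages.

Next, fix the assay conditions. Lactate transport is fast and depends on both temperature and the pH gradient, so set buffer pH at the assay temperature and keep cell density, dye loading and time since saponin isolation constant. Alternate the order of the arms. Calibrate each preparation with nigericin in high-potassium buffer, and measure the initial rate over a fixed window, since the final pH change can be similar despite slower transport. If much of the drop happens during mixing, cool the assay, to 4°C if necessary. If resting pH differs between arms, measure buffering capacity and compare proton fluxes.

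Include a full-block control in every run, such as MMV007839 if your target is PfFNT, and save a pellet for a quantitative blot. These tell you where the variation lies. An effect that tracks residual protein points to induction, whereas steady depletion with shifting untreated or blocked rates points to the assay. If knockdown weakens with time in culture, thaw an early stock and recheck integration.

Pilot this twice, then lock the protocol and exclusion criteria. In the pilots, also compare your untreated line's absolute rate with the unmodified parent's, since any defect from the tag or insertion would affect both arms and make you underestimate the transporter's contribution. Collect about five or six independent experiments, adjusting for the pilot variability, and analyse paired log rates with each week's culture as the replicate. Some spread will remain, and if the direction is consistent, plotting every pair with a confidence interval is enough.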